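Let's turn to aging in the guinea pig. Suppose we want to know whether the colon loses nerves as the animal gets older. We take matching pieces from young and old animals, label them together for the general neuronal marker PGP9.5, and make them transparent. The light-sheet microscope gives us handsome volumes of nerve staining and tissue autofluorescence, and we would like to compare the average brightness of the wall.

Those images began with someone pulling mesentery off a colon. Sometimes the outer muscle comes along, carrying the myenteric plexus. What remains still looks like a tube, even in micrographs. Outline it, and you may blame age for nerves that the forceps removed.

So your first job, with ages concealed, is to build 3D surfaces from both channels and look at every side. Where does the muscle end abruptly? Check those places in slices. Keep only wall with complete myenteric and submucosal plexuses, however faintly it stains, and reject pieces that have none.

Dissection also leaves things behind. Brilliant incoming nerve bundles hug the wall, and an autofluorescence outline can swallow them. Turn the nerve channel on, follow them from outside and cut them away. Leave out lumen and mucosa, then divide the original signal in your region by its volume.

We don't know how large these errors are, so measure before and after trimming, and compare how much you excluded at each age. And before you announce fewer fibers, measure their length too.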